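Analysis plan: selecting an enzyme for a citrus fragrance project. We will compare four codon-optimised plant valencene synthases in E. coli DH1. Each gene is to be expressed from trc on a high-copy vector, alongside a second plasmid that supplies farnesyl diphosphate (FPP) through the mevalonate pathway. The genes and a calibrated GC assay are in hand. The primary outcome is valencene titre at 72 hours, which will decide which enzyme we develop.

A quick ranking could reject a good catalyst merely because the cells make too little of it. Despite codon optimisation and high copy number, trc can leave the last step limiting, and the unused FPP inhibits mevalonate kinase. We therefore amend the design.

Each candidate will be expressed alone from T7 on a ColE1-type plasmid in DH1(DE3), which provides the necessary polymerase. The precursor pathway will sit under lacUV5 on a p15A plasmid. The trc constructs will serve as controls in that same background, and every pair will be tested at several IPTG concentrations.

At 24, 48 and 72 hours, we will calculate titre as overlay concentration times remaining overlay volume, divided by aqueous volume. We will also assay soluble synthase and intracellular FPP. A candidate will count as limited by expression under trc if T7 gives more enzyme, less FPP and more valencene.

Selection will use each candidate's better construct. No common correction factor will be applied, because the evidence covers few enzymes, and one may triple its output while another barely improves.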